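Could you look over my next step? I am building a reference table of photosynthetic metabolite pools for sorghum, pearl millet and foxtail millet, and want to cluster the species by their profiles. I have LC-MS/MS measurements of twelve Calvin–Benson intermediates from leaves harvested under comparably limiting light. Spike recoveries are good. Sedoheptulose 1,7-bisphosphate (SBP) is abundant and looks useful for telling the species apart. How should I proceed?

Intermediates engaged in carbon fixation pick up ¹³C quickly when a leaf is given ¹³CO₂. In maize, a relative of your grasses, most apparent SBP does not. It may be an idle pool or an indistinguishable compound, and good recovery excludes neither. I can't say whether your species share this trait, so check before letting SBP separate them.

Start by clustering with and without SBP. If you use carbon shares, recalculate the denominator after removing it, since an inflated seven-carbon compound distorts every share. Keep the groupings that appear both times.

For the table, feed each species ¹³CO₂ at ambient concentration in moist air, leaving light and temperature as grown. Freeze-clamp without shading at intervals from ten seconds to an hour, and take unfed controls. After natural-abundance correction, compare SBP's labelling plateau with that of its product, sedoheptulose 7-phosphate.

Where both are high, publish total SBP. Where only SBP stays low, also give an estimated active amount, total × (1 − m₀), with m₀ the fraction containing no label at the plateau. Mark any untested SBP entry as unvalidated.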